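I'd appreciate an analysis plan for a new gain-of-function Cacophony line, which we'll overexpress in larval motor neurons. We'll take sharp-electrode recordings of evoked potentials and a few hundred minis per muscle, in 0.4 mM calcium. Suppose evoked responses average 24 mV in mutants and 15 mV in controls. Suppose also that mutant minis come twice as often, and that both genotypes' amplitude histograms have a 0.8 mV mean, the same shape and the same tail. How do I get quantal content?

Use the ordinary ratio of evoked response to mean mini.

That ratio becomes doubtful when minis are enlarged. At larval junctions overexpressing Cacophony with S161L, they can stay large even after tetrodotoxin, calcium-free saline or chelation removes the giant events. They may contain several vesicles, in which case their mean overstates quantal size and the ratio undercounts release. In that situation it is worth lowering calcium until most stimuli fail and comparing the first evoked peak with the mean mini.

Your histograms, however, agree in mean, shape and tail, so there is no enlargement to explain. A higher frequency changes how many minis you collect, but does not itself inflate the denominator. I would proceed as follows.

1. Apply the same acceptance limits for resting potential and input resistance to both genotypes, since these affect amplitudes.
2. Detect minis with identical settings, measure each from its own baseline, and calculate a mean for each muscle. Save the histogram overlay for your figure, because it justifies the calculation.
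3. Average the evoked responses for each muscle, stimulating slowly enough to avoid facilitation or depression.
4. Correct for nonlinear summation. A common form is V′ = V/(1 − V/D), where V is the evoked amplitude and D is the difference between the resting and reversal potentials. This matters most here, because the larger mutant responses are compressed more than those of controls.
5. Divide each muscle's V′ by its own mean mini. Your uncorrected figures would give 30 quanta for mutants and about 19 for controls, and correction will raise both and widen the gap.
6. Compare genotypes, allowing for muscles that come from the same larva.

You need no extra low-calcium recordings. If the difference holds across animals, conclude that the mutant releases more vesicles per stimulus, with no detectable change in quantal size.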